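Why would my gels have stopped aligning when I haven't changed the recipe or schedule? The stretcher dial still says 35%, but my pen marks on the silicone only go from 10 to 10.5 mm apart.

Your silicone is only stretching by 5%, which is probably too little to align the gels. At a true 35%, marks 10 mm apart would move to 13.5 mm. The dial reflects the mechanism's position, so the movement is being lost somewhere between the knob and the wells.

Most likely, the silicone is slipping in the clamps. Clean and dry both surfaces, tighten evenly, and add fine sandpaper to the jaws if it still creeps. Next is slack at the start, either from mounting or from a mould that has lengthened with use. Remount it just taut and set zero there. Otherwise, the drive may have a loose set screw or worn thread that needs tightening or replacing, or a tear near a clamp may be taking up the movement, in which case you need a new mould.

One dry run should separate these. Draw a line on the silicone along each jaw, measure the jaw gap and wind to 35%. If the lines pull away from the jaws, it's slipping. If the first turns only straighten the silicone, it's slack. If the gap barely changes, it's the drive. If the jaws travel and grip properly, look for a tear or thin region stretching in place of the wells, and try a fresh mould.

For the next batch, stretch until the marks beside the wells reach 13.5 mm, or the spacing you had in successful runs if you recorded it. First check that an empty mould holds that spacing at your usual temperature for your usual duration, since slipping can be gradual. If the drive won't hold, a rigid spacer between the jaws will do until it's repaired. Keep the recipe and schedule as they are, and confirm alignment with one cell-free gel before using cells.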